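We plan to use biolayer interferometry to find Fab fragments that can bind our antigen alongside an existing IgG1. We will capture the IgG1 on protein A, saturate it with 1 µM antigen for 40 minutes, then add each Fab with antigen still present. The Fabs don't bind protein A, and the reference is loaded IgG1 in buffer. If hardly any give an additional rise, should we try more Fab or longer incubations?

You would be measuring a small addition on top of a large, reversibly attached foundation. When a change of solution loosens a foundation, its disappearance can pass for a weak response. Cultured intestinal glands offer an example: they can wash off in magnesium-free buffer, probably because their adhesion needs the ion, and the hormone signal drops for lack of cells.

In your assay, departing IgG1 would take its antigen along and offset the gain from a Fab. You could discard a compatible partner as a competitor, and longer incubations would allow more loss.

Certain antibodies are released from protein A more quickly once antigen binds. Your buffer reference cannot reveal this, and even the apparent saturation could be binding balanced by shedding. Whether it explains poor pairing is only a suspicion, so check before spending more Fab. Leave the Fabs out and follow equally loaded sensors in 1 µM antigen, unrelated protein and buffer for up to two hours. See whether the raw antigen trace alone peaks and then descends faster than the reference, which it need not cross. If it does, fix the IgG1 covalently to amine-reactive sensors and repeat the screen at the original Fab concentration.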